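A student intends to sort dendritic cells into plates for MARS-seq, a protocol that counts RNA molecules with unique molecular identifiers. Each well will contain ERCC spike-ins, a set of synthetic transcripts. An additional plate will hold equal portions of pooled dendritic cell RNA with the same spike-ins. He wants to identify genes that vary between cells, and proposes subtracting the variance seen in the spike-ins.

Compare spike-ins with genes on the pooled plate before subtracting anything.

**1. Why aren't the spike-ins enough?**

In some droplet controls containing uniform RNA, ERCCs are noisier than natural transcripts, which show nearly Poisson noise (variance equal to mean) once totals are considered. If his plates behave likewise, he would subtract too much. Laboratories disagree on this, and droplet results need not transfer to wells.

**2. How should he make the comparison?**

He must allow for unequal well totals, which inflate variance. Across the n pooled wells, let N_i be each total without spike-ins and k_i one transcript's count. He calculates M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), then plots V/M against mean count, μ, for both classes. Poisson noise gives about 1.

**3. Which baseline follows?**

With genes near 1, he takes V = M, discarding the spike-ins only if they are higher at matching counts. With genes clearly above 1, he fits the extra-noise term φ in V/M = 1 + φμ to genes alone and uses that curve.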